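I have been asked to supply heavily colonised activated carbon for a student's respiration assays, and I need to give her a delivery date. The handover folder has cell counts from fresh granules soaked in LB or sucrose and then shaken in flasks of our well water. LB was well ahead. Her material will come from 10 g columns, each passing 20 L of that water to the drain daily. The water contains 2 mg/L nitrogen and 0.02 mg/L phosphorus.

Before promising anything, I need the total mineral supply, because flasks run out while columns keep receiving more. Concentration × flow × time ÷ dry mass gives 32 mg nitrogen and 0.32 mg phosphorus per gram over eight days. Loading 24 mg sucrose per gram requires roughly 1.2 and 0.26 mg, so both are covered. Sucrose stays adsorbed and could give several times more biofilm than LB here. I will use it and offer delivery around day eight, since the peak fades. That expectation rests on one groundwater, so I will confirm it with counts.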